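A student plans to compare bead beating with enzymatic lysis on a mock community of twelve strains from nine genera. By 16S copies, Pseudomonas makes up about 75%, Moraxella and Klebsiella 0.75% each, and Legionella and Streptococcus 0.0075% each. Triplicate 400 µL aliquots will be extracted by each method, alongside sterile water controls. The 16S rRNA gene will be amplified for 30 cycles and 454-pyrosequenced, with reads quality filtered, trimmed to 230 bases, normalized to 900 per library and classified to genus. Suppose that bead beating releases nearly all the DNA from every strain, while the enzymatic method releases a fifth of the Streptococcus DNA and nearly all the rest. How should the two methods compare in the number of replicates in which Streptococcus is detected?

Comparing extraction methods by detection works well on communities whose members are abundant enough to yield several reads each. This mock community lacks that property. At 0.0075%, Streptococcus contributes an expected 0.0675 reads to a 900-read library even with complete lysis, giving about a 6.5% chance of detection per replicate. Releasing only a fifth of its DNA lowers that to 0.0135 reads, or about 1.3%.

Could PCR bias rescue it? It would need roughly fifteenfold enrichment just to average one read after bead beating, which is unlikely. Stray reads are a more realistic concern, since Streptococcus is a common contaminant from people. Even one would exceed the expected signal, so any positive needs checking against the water controls and the strain's sequence.

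The likeliest result is therefore zero of three replicates for both methods, which should happen about 78% of the time. The real fivefold difference in lysis will be hidden by sampling depth. Legionella, equally rare but readily lysed, should also be missing. To see the difference, use Streptococcus-specific qPCR on the extracts, or raise its share to several percent and compare read proportions. At 5%, you would expect roughly 45 reads against 9.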